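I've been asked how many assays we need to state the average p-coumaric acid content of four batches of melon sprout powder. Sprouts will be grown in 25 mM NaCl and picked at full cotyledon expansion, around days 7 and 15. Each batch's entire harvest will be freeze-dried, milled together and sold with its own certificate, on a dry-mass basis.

Variable water content comes to mind first, but reporting by dry mass removes it. What gives me pause is that one number will cover two populations, and merging groups can bury a change confined to one. Early and late melon sprouts can differ greatly in phenolics and in their response to salt. If I were asking what salt does to a sprout, I'd have to split them.

But each certificate describes only the powder being sold, and that powder is the mixture. However one pick dilutes the other, the customer gets exactly that dilution.

I'll sample the finished product as usual. Three 0.1 g portions from each well-mixed batch make twelve assays, and each certificate gets its own batch's mean and spread.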